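Whatever you attach to a protein can take part in its binding. Fuse a short fragment to the fluorescent protein mCherry, and it may gather at a bacterium's poles as though it needed no help. Probably the tags pair weakly, replacing a pairing domain you deleted. The tag has changed how serious your deletion looks.

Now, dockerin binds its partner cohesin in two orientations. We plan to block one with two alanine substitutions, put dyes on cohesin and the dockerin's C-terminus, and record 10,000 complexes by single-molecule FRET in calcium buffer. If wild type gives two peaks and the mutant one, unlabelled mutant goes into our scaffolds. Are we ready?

Again we would judge an alteration with a label present, and their effects need not simply add. Our substitutions correspond to the deletion, and our dye to mCherry. But that tag hides a defect, while this one can exaggerate it, leaving us with mixed scaffolds that we believe uniform.

Even a terminal dye can destabilize just one orientation. Wild type tolerates this and keeps both peaks, but a weak mutant loses one. Without dye, the "blocked" orientation may still be the majority. So first pull single complexes apart, assigning orientations from whole force traces. Measure the mutant itself, labelled and unlabelled, and build on the unlabelled fraction.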